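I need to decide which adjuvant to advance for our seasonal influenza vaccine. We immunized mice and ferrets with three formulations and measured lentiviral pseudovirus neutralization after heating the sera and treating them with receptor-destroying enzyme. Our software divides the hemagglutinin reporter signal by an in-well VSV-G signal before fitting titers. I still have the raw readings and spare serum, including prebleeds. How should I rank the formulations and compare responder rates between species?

Check the denominator before ranking anything. Nonspecific activity against VSV-G can survive both of your treatments in ferret serum. Dividing by a suppressed standard lowers titers, which could hide modest responders or create a false species difference.

1. Plot VSV-G alone against dilution for each animal, as 100 × (reading − background) / (no-serum reading − background). Look for losses in concentrated serum that exceed no-serum scatter.
2. Where it is flat, as expected for mice, retain your analysis.
3. If the ferret curves sag, refit all ferret titers using the target's own no-serum wells, and judge specificity from paired prebleeds. Investigate any prebleed that inhibits the target for residual inhibitors or earlier exposure.
4. For ferret repeats, try the RD114-derived envelope RdPro. Confirm under your assay conditions that prebleeds and immune sera leave it near 100% at every dilution. Mice can use either envelope once checked.
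5. Recalculate responder rates and geometric mean titers with confidence intervals, then rank formulations within each species.

Do not apply a blanket correction. The effect is only thinly documented, and its size and frequency are unknown.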